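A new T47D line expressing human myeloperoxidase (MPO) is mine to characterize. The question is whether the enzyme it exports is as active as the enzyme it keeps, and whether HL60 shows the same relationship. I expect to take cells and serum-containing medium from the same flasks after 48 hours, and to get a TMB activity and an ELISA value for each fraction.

Normally I would use plain growth medium and compare activity-to-antigen ratios, but that handicaps the exported fraction. Once outside, MPO meets hydrogen peroxide and loses activity permanently, even in serum, yet it still shows up as antigen. HL60 can't serve as a correction, because the loss isn't equal across lines. A line could look good inside and worst outside through damage alone.

I therefore need catalase in every flask for both days, with a change into fresh catalase medium at 24 hours. The right dose hasn't been pinned down. I'll try 0.5 µM, which T47D tolerates, and increase it if secreted MPO lags far behind the purified enzyme. The harvested medium and the extraction buffer will each receive 50 nM.

Both fractions will go onto anti-MPO capture plates, and I'll wash before TMB so that leftover catalase can't drain the substrate peroxide. I'll measure antigen in parallel wells, calibrate everything with purified MPO, and make the inside-versus-outside comparison from these protected flasks.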